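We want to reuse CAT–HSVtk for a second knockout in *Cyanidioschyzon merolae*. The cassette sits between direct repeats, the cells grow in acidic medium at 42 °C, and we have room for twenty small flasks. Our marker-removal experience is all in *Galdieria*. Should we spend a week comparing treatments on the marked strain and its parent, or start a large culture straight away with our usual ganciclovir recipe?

**Best answer:** What your shortcut assumes is that sensitivity to a drug travels with the marker. It can also depend on the host, and close kinship is no guarantee. A treatment that stops killing still gives you growing cells, so failure can pass for success until you genotype them.

Ganciclovir is effective in *Galdieria*, but has only a slight effect on *Cyanidiococcus* expressing your fusion. Since the reason is unknown, I can't predict its effect in *C. merolae*. If it is weak there too, marked cells could bury your recombinants and cost you weeks.

Take the week, and build the comparison around 5-fluoro-2′-deoxyuridine (5-FdU). In *Cyanidiococcus*, 10 µg/mL kills most marked cells within seven days while sparing wild type, and marker-free cells emerge around day 21. That removal strategy also works in *C. merolae*, but the dose needs confirming. Give both strains 0, 2.5, 5, 10, 20 and 40 µg/mL without chloramphenicol. Choose a dose that kills only the marked strain, and keep incubating that flask. Before the second knockout, check clones by PCR and for restored chloramphenicol sensitivity.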